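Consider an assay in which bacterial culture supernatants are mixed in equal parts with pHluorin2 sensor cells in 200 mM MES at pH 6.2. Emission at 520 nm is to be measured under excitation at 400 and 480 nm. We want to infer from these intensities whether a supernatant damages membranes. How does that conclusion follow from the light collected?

Write F(x) for emission under excitation at x nm. Membrane damage lowers cytoplasmic pH, shifting the balance between two excitation peaks and reducing R = F(400)/F(480). The inference therefore assumes that those peaks exist.

Acidic supernatant rich in lactate can break that assumption despite the buffer, leaving a faint spectrum without either peak. This occurs in Listeria innocua with supernatant from one nisin-producing Lactococcus lactis strain, and other pairings cannot be presumed safe. Division discards brightness, and two points cannot reveal a trough, so R conceals the failure.

The first requirement is thus to preserve the peaks, which is achieved by adjusting supernatant to pH 6.2 with 1 M NaOH before mixing.

The second is to test the shape. Since 440 lies midway between 400 and 480, a straight line joining the outer readings has height [F(400) + F(480)]/2 there. A trough requires F(440) to lie below that value. This geometry flags collapse, though its benefit to hit accuracy is unproven.

Failure does not imply an absence of bacteriocin. Hence, interpret R where the inequality holds, and remeasure all other samples at pH 6.2.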